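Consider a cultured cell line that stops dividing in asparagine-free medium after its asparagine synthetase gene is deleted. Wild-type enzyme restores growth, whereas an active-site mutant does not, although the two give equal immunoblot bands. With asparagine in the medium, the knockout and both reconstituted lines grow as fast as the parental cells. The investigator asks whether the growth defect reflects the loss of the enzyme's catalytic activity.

A failing active-site mutant can mislead when the phenotype might depend on a second function, such as partner binding, that the substitution also damages. Such cases call for disabling the enzyme through several different mechanisms.

In this case, the reaction product fully restores growth to cells that lack the protein altogether. A lost scaffolding role therefore does not explain the defect, and the ordinary reading holds. Compare growth rates with and without asparagine in replicate cultures, and conclude that growth without the supplement requires catalysis. No further mutants are needed.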